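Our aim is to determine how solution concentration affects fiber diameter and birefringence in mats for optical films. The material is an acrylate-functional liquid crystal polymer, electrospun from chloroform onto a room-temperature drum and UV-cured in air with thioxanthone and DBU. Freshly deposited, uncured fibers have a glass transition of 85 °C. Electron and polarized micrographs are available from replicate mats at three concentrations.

Collector warming is worth trying when fibers land above their glass transition and keep flowing until crosslinking catches up. These fibers land about 60 °C below theirs, so vitrification holds their shape and alignment regardless of how quickly they cure. Collection will therefore remain unheated. We will measure diameters, divide optical retardance by fiber thickness to estimate birefringence, and average both quantities within each mat. We will then compare concentrations, treating mats as the replicates and reporting differences with confidence intervals.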